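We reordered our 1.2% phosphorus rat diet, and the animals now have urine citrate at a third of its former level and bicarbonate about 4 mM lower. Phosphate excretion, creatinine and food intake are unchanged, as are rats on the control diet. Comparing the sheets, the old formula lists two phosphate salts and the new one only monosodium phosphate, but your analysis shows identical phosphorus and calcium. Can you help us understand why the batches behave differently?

The likeliest explanation is that the new batch is more acidifying. If the omitted salt was dibasic, replacing it with monosodium phosphate adds acid at identical phosphorus, lowering bicarbonate and making the kidney retain citrate. Our phosphorus and calcium analysis would not detect that.

1. Send us both lot numbers so we can confirm the salts and compare sodium, potassium and chloride. If the missing salt contained potassium, lower potassium could also reduce citrate.
2. The effect varies between diets, so check fresh urine and identically prepared water slurries of both batches. Lower pH with the new batch and higher urinary ammonium would support an acid load.
3. Ask us to remake the original formula, with both salts, their amounts and the diet pH fixed for future orders. Values should recover within about a week of switching back.

Please keep some of each batch for testing, and analyse the two sets of animals separately.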